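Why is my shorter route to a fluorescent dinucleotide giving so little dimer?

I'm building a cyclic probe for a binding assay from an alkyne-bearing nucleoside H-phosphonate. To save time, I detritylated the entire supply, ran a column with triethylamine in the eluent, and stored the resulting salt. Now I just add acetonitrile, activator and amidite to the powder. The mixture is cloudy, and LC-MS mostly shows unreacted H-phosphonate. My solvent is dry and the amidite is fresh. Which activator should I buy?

Hold off on buying one. Your column left you with a triethylammonium salt, and the cloudiness suggests that much of it never dissolves. Neither ethylthiotetrazole nor additional pyridinium trifluoroacetate addresses that. Repeat the acid and pyridine step immediately before coupling, even though there is nothing left to detritylate.

Assuming your protecting groups can take it, dissolve the powder in dichloromethane at 12 mL per mmol. Add water (10 equivalents), then 6% dichloroacetic acid in dichloromethane (another 12 mL per mmol). Wait 10 minutes and add pyridine (18 equivalents). Strip the solvent, then strip three more times from anhydrous acetonitrile.

Skip all washes and columns this time. They could undo the treatment or remove pyridinium dichloroacetate, your likely activator.

Make sure the residue dissolves at about 0.4 M in dry acetonitrile. Add only the amidite solution (1.3 equivalents), diluting to 0.1 M. Give it 10 minutes at room temperature, followed by 30 minutes with tert-butyl hydroperoxide (3 equivalents).

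This hasn't been established across many substrates, so compare small treated and untreated portions by LC-MS.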